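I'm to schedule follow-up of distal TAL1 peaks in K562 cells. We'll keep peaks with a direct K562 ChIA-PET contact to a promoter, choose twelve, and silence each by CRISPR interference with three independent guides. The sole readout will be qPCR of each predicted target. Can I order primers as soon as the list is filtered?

Off-target silencing is the obvious worry, but agreement among independent guides will address it.

We are selecting through an incomplete set of records, which always sacrifices true cases. That does damage when the conclusion rests on the whole collection. In gene set enrichment, dropping unlinked peaks hides real processes, so those peaks should go to their nearest gene.

But we're testing twelve individual pairs and claiming nothing about the rest. An omitted enhancer costs us little, while a wrong target wastes an experiment. Filling the gaps by proximity would add less certain pairs, and strict, cell-matched evidence is the right standard when each link has to be correct. I'll keep the filter and order the primers once the twelve are chosen.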